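A photochemist would naturally assume that a salty solution drives a charged dye to clump. Yet one dye that must aggregate to make hydrogen under light dissolves in molar ascorbate, supplied only as an electron donor, and stops working. Ascorbate probably displaces the counterions holding the aggregates together.

Enzymologists place similar trust in phosphate buffer. With some copper enzymes that cut polysaccharides, however, it slows activation and hastens inactivation, reducing final yields even when initial rates look normal. In both cases, an abundant supporting ingredient takes part in the process being measured.

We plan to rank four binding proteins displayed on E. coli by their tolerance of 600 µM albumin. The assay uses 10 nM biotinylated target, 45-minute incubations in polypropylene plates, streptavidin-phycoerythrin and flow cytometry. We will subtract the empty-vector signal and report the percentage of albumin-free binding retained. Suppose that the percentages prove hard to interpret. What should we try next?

That calculation treats a bulk component as having just one job, although at such excess its minor effects can become large. Albumin occupies the position of ascorbate and phosphate, but may push the other way. In staphylococcal display it can raise binders' signals, for reasons unknown, while non-binders stay dark. If E. coli behaves similarly, percentages will be inflated, and a clone scoring 100% could be partly blocked.

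Phosphate can be replaced, but albumin must stay, and empty-vector subtraction cannot remove an effect that requires binding. Measure the baseline directly.

1. Display an unrelated binder of the same target that lacks albumin affinity.
2. Run it with the candidates and negatives at 0, 30, 150, 300 and 600 µM albumin, holding target constant.
3. Subtract background, divide by display level, and normalise to zero albumin.
4. Divide each candidate's ratio by the reference's. Values near one suggest equal tolerance.
5. Because this correction is unvalidated, match target occupancy where possible and confirm with a second reference.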